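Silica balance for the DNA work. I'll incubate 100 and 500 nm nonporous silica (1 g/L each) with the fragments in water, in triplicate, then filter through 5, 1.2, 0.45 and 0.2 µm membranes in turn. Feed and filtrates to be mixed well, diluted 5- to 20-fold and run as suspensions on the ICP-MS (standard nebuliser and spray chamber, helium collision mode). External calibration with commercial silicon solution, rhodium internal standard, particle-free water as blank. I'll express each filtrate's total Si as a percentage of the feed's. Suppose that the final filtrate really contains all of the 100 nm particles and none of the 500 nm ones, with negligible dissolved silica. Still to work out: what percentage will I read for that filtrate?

The feed contains equal masses of the two sizes, so each supplies half of the silicon. The final filtrate therefore truly holds 50%, and I will read that if both sizes give the same signal per unit mass.

Without digestion, could the 500 nm particles be under-read? That would lower the feed value and inflate the filtrate's percentage. They would have to be lost in the spray chamber or survive the plasma. However, the chamber passes droplets up to several micrometres across, and a 500 nm particle rides inside one much as a 100 nm particle does. Each contains only about 0.1 pg of silica, which an ordinary plasma can vaporise essentially completely. Transport and atomisation losses become important for silica at around a micrometre or two and above. Settling is roughly half a millimetre per hour, which is negligible in freshly mixed samples.

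The ratio is also forgiving. Even a 10% shortfall for the larger particles would give 1/(1 + 0.9), or about 53%. Any response difference between dissolved standards and particles that is common to both sizes cancels, while rhodium corrects for drift.

The feed is about 930 mg/L Si and the filtrate about 470 mg/L. A 20-fold dilution gives roughly 47 and 23 mg/L, well above the silicon background, and the standards should bracket those values.

After correcting for blank and dilution, I will read about 50%, within a few percentage points.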